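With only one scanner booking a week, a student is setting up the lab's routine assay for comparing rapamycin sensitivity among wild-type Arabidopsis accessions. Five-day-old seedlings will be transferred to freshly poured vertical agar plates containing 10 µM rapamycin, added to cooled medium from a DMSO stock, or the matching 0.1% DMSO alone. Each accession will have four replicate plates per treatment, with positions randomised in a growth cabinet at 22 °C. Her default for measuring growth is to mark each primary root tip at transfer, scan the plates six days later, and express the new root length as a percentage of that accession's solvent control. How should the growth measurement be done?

The measurement should give a lower percentage of control growth for a more sensitive accession. A six-day total does this if inhibition stays roughly constant, so the issue is whether equally sensitive accessions could score differently, or different ones alike.

Solvent effects are covered by the matched DMSO, cabinet gradients by randomisation, and heat damage to the drug by adding it to cooled medium. Dividing by each accession's own control removes simple differences in growth rate.

Fresh plates, however, only secure the starting dose. Rapamycin is poorly soluble and breaks down in water, and here it must spend six days in moist, illuminated agar at 22 °C. Its lifetime in these plates is unmeasured. Wild-type Arabidopsis also responds only weakly to rapamycin, so 10 µM cannot be assumed to leave a large excess as the drug decays. Roots may therefore slow at first and then recover.

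For illustration, 30% inhibition for two days followed by four days of normal growth gives 90% of control at a constant underlying growth rate. Because young roots usually accelerate, the later days would dilute the effect further. An accession inhibited by only 10% throughout would also score 90%, despite a threefold difference in initial response. Conversely, two accessions with the same early inhibition could score differently because one makes more of its growth late. Neither replication nor solvent normalisation separates these cases.

Separating them requires growth to be resolved in time, which does not require extra scans, because marks on the plate preserve the record.

The student should mark each root tip on the back of the plate at transfer and at the same time every day, handling both treatments alike, then scan once on day six. She should measure along the root between marks and express each day's elongation as a percentage of that accession's solvent control for the same interval, with plates as replicates. Accessions should be compared over a common window before any recovery, chosen from the first run and then fixed for the routine assay.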